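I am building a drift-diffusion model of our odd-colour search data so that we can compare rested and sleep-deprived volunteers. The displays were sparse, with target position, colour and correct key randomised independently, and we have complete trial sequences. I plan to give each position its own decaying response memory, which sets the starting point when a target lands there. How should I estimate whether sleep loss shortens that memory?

First test those separate memories, because a wrong spatial rule could distort your retention estimates. Responses may prime only their own position immediately, yet prime others after two or more trials. This remains tentative, so jointly estimate same-position and different-position benefits at lags one to eight in each group.

Then shift the starting point by summed past responses, signed by key and weighted by λ^(lag−1)g(distance). Compare your same-position rule, uniform transfer and g = exp(−distance/σ) using AIC. Compare retention λ between groups only after checking predictions against the observed lag profiles.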